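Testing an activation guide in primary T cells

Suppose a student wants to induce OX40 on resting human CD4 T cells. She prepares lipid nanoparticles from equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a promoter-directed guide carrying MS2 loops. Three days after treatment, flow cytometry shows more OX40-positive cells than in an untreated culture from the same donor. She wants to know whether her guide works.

She cannot yet tell, since MPH at this level may induce transcription whichever guide is present. She should begin with over a hundredfold less, at a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. Because that figure is not widely tested, she must then vary MPH alone, from about 100 ng to 0.1 ng per 100,000 cells and including none, with targeting and scrambled MS2-loop guides side by side. The right dose is the smallest that nearly maximises their difference in percent positive while leaving the scrambled culture near untreated levels.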